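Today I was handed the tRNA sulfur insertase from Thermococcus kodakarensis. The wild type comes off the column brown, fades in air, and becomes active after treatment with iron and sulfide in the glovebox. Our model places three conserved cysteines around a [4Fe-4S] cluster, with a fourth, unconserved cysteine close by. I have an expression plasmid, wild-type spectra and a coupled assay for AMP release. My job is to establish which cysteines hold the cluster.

The usual approach is to change each cysteine to alanine, reconstitute, and look for dead enzyme, but that can miss a real ligand. Excess iron and sulfide can probably fill a weakened site, so a single variant may look almost like wild type and keep about two-thirds of its activity. I need a plan that works even then.

1. I will make all three singles, all three doubles and the triple. The triple is my candidate cluster-free control.
2. I will scan each protein immediately after purification, with air exposure matched. Relative occupancy is the variant's A410/A280 divided by the wild type's A410/A280. I must not skip this scan, because it is where a single substitution should show its clearest spectral defect.
3. I will reconstitute everything identically, desalt, and scan again at matched concentrations. The reconstituted triple will show how much absorbance is nonspecific.
4. I will assay equal amounts of protein and plot them on one axis, with enough replicates to resolve a 30% decrease. I will load more variant only if a pilot gives little signal.
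5. I will vary enzyme amount and reaction time, since a nonlinear coupled assay could compress the differences.
6. I will replace the fourth cysteine alone and together with its neighboring candidate ligand. A sharp additional loss in the pair would suggest that it stands in for that ligand.
7. I will check that the doubles and triple are folded, and confirm cluster type by iron and sulfide analysis and EPR.

Low occupancy before reconstitution, together with progressive loss from singles to doubles to triple, would support the assignment. The evidence for such tolerance is thin, and one substitution does inactivate many iron-sulfur enzymes, so my own paired spectra and assays must show how this one behaves. Activity after reconstitution will not tell me whether a variant works in cells.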